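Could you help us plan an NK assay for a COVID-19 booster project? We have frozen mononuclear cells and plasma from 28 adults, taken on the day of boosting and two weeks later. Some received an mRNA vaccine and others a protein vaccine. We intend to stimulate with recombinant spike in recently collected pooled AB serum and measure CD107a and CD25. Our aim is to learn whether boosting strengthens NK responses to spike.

Begin with an anti-spike ELISA on your pool, which is very likely positive. With influenza, existing IgG supports both your markers before vaccination, so they scarcely change in constant serum. I would guard against the same problem here.

1. Test antibody function by adding each person's pre-boost and post-boost plasma to their pre-boost cells. Measure CD107a at six hours, with and without spike, and analyze the two vaccines separately.
2. Run part of your serum lot through protein G and sterile-filter it. Aim for about 95–98% less specific IgG.
3. Culture both visits' cells for 18 hours in 10% original or depleted serum, with and without spike. Add monensin and brefeldin A for the last three hours.
4. Judge cellular change by control-subtracted IFN-γ, after minus before within each medium, stratified by cytomegalovirus serology. Avoid treating CD25 as evidence of T cell help, since with influenza it depends on IgG and type I interferon without detectable IL-2 dependence.

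This plan extrapolates from influenza, where laboratories already disagree. Pilot it to see which way plasma moves CD107a, whether IFN-γ survives depletion, and whether anti-IL-2 reduces IFN-γ against an isotype control.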